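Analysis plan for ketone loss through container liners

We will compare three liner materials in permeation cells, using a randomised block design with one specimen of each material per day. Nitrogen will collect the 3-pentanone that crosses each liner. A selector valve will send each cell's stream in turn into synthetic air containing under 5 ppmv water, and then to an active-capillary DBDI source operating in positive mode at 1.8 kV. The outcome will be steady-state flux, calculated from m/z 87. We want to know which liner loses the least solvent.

The signal that a small ketone gives in this source depends on the water in the gas as well as on its concentration. Very dry air yields mostly fragments and cuts the blank's total ion current more than tenfold, whereas humid air yields mainly intact MH⁺. With the gases used as supplied, a weak m/z 87 could be mistaken for a good barrier. Randomisation would not recover that lost signal.

1. Humidification. We will bubble 850 sccm of carrier through pure water, in about 1100 sccm total flow, and equilibrate for at least 8 minutes. The humid air will join downstream of the cells so that the liners are unaffected. Flows and bubbler temperature will stay fixed, and humidity will be logged.

2. System check. Because other instruments need not behave identically, we will scan a blank and 2-hexanone from m/z 10 in humid, settled dry and again humid carrier, with settings unchanged. We will look for m/z 101 to give way reversibly to 45 and 55. If it survives the dry stage, we will check for residual water.

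3. Calibration. Each block will include a blank and 3-pentanone standards at the same humidity as the samples. We will use the linear range of m/z 87 and monitor the proton-bound dimer at m/z 173, which can appear at higher concentrations.

4. Precision. The size of any precision benefit from constant humidity has yet to be determined, so we will estimate repeatability from a standard run between cells.

5. Calculation. Flux will be J = CQ/A, where C is the calibrated mass concentration in the combined stream, Q is total flow and A is exposed liner area. We will model log flux with material and day as factors.

Any reading taken while the humidifier is interrupted will be repeated after re-equilibration. We will rank the liners using only measurements made at the calibration humidity.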